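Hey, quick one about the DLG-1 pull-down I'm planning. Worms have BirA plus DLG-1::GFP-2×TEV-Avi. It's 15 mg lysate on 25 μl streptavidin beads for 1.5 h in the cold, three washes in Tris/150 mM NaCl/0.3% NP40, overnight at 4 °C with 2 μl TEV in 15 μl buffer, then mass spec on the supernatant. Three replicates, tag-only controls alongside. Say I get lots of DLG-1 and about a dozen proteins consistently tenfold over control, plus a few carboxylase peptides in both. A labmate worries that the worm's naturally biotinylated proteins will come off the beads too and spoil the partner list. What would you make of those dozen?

They look like good candidate DLG-1 partners: you recovered plenty of bait, and they are tenfold over control across three replicates.

Your labmate is right that the worm's biotinylated carboxylases will bind the beads. They could spoil the list if they came off in amounts that swamped the mass spec, or came off preferentially in the bait samples. But biotin stays bound to streptavidin through a cold overnight incubation in mild buffer, and TEV releases your bait by cutting its specific sites, leaving the carboxylases almost entirely behind. Boiling the beads or digesting on them would be a different matter. Whatever does leak should appear in the tag-only control too, and a few peptides in both is just that expected trickle. It is far too little to mask partners and cannot explain a tenfold bait-specific enrichment.

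So the straightforward reading holds. Set the carboxylases aside as background, keep the protocol, and take the dozen forward as proteins that specifically co-purify with DLG-1, whether they touch it directly or through the complex.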